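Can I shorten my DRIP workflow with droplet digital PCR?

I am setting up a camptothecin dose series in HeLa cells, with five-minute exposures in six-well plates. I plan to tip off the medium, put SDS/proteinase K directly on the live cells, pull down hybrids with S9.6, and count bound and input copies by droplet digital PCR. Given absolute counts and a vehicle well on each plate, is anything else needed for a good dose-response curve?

Yes, you need a drug-free interval before lysis. Digital PCR counts the recovered molecules precisely, but it cannot count hybrids that fell apart during extraction. SDS converts trapped topoisomerase I complexes into permanent nicks, and these seem to release adjacent R loops. Your vehicle well largely escapes this loss, while higher doses trap more enzyme, so the curve could look misleadingly flat.

After each exposure, rinse with PBS and give the well 15 minutes in fresh medium at 37°C so that the enzyme can rejoin the DNA. Then remove the medium and scrape into lysis buffer at room temperature. Stagger the wells so that all get the same interval. Spike in a hybrid standard before the pulldown, divide each target's bound-to-input fraction by the standard's, and express the result relative to vehicle.

Fifteen minutes is only a starting value, supported at a limited set of loci. Try your top dose with and without it at a strongly transcribed gene, expecting more induction with the wait. A parallel SDS/KCl precipitation of protein-linked DNA will tell you whether the complexes have cleared.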